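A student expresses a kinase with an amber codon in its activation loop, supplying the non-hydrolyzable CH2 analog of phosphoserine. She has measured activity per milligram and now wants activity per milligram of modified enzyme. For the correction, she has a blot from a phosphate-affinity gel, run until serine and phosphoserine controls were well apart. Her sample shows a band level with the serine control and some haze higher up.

**1. Can this blot supply the correction?**

It cannot do so reliably, because the haze may be the modified kinase. The phosphonate's higher second pKa suggests weak Phos-tag binding and an intermediate position, yet the analog can run far above both controls. Runs that separate those controls can spread its band into the background.

**2. How should she measure the modified fraction?**

She should shorten the run, starting with an 8% Phos-tag gel at 25 mA for 100–120 minutes, and let serine and phosphoserine co-migrate. She needs an analog standard beside those two, since the shift has been characterized in very few proteins. After blotting the whole resolving gel, she scores the upper band that matches this standard and is absent from cultures without analog. The fraction is f = upper / (upper + lower). Tandem mass spectrometry confirms the residue.

**3. How does this affect her activity estimate?**

If unmodified kinase contributes negligible activity, she divides the measured activity per milligram by f. Losing upper-band signal makes f too small, so the modified enzyme would appear more active than it is.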